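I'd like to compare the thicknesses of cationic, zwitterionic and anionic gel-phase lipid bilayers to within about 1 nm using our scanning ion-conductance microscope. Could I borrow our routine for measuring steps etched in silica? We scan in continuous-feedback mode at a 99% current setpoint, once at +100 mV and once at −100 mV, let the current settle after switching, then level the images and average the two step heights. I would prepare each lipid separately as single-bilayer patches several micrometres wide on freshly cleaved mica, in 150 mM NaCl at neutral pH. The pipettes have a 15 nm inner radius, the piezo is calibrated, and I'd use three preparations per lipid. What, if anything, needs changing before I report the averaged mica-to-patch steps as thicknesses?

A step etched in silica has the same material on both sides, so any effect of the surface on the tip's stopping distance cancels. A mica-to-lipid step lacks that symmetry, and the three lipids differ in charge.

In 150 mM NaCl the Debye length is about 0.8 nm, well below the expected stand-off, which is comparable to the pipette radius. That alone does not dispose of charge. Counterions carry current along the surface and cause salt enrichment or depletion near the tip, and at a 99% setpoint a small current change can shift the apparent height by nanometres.

The deciding question is whether the stopping distance, once averaged over both biases, is the same above lipid as above mica. Each measured step equals the true height plus the difference between those two distances. Success on silica says nothing about this, because there the difference vanishes at either bias alone. Coupled ion transport is also nonlinear, so opposite voltages need not produce equal and opposite shifts.

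That argument establishes only that a residual is possible. Its direction and magnitude are experimental findings, based on limited evidence, that the stated settings would not reveal. Strongly charged surfaces of either sign tend to look too low after averaging, because the tip stops closer to them than to nearly neutral ones. Against mica, the resulting error can approach the thickness of the bilayer itself, and it can change sign between lipids. Three preparations would simply reproduce it.

The averaged steps should therefore not be reported as thicknesses. The same single-bilayer patches should be measured by atomic force microscopy in the same solution, keeping the load near 100 pN to limit compression, and those heights should be used for the comparison. Setting them beside the averaged pipette steps for one preparation of each lipid would show how large the charge error is on this instrument.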